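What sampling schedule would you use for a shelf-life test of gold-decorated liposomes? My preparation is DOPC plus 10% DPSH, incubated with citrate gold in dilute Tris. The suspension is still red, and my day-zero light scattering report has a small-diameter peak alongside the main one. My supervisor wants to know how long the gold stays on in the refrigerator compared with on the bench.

Fix the starting material before choosing dates, because the gold may never have been on. Run the colloid alone and see whether it matches your small peak. A red color only suggests that the particles remain dispersed.

Although DPSH supplies thiols, its phosphate also makes the vesicles negative. At low salt, they push citrate gold away before any bond forms. You would be testing the storage life of two separate colloids.

Prepare cationic vesicles from DOPC, DOTAP and DPSH at about 65:25:10 by mass, and make sure their zeta potential is above zero. Pipette 100 µL of the extruded suspension (3 mg/mL) into 220 µL of stirring gold (about 12 nm, roughly 1 mM in atoms), and continue stirring for two hours at room temperature.

Start the clock when the small peak is absent, no aggregates appear, polydispersity is around 0.2 or less, and the Z-average exceeds that of bare vesicles by roughly 15–45 nm. These guides come from limited formulations, so store your own unmixed controls alongside. Weekly sampling at both temperatures is then a reasonable start.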